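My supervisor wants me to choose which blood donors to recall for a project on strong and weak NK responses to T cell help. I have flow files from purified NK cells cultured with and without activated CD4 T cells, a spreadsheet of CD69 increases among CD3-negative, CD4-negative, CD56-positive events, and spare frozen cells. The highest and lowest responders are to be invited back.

My ranking is only as sound as that NK gate. Co-cultured NK cells can take on CD3 and dim CD4 staining, so an apparently weak donor might simply have had more responders excluded. That bias is plausible but unproven, so I'll check before inviting anyone. I'll thaw the spares, label purified NK cells with CFSE before adding T cells, and rank CD69 increases among live CFSE-positive singlets, including CD3-positive and CD4-dim ones. Applying the old gate to those same samples will show each donor's lost fraction and whether the order changes.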